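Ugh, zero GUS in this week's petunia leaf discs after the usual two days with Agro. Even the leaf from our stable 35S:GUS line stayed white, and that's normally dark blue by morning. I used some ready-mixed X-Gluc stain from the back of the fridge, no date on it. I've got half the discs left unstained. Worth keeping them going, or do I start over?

Keep them going. Your stable line should have turned blue whatever the Agro did, so the assay failed and you know nothing yet about the discs. The undated stain is the likely culprit, since X-Gluc deteriorates in working solution.

Move the discs onto selection with your usual Agro-killing antibiotic today, holding back five or six to stain now, as transient expression fades within days.

Make fresh stain with 1 mM X-Gluc (about 0.5 mg/ml, dissolved first in a little DMF), 100 mM sodium phosphate at pH 7, 10 mM EDTA, 0.1% Triton X-100 and 0.5 mM each of potassium ferricyanide and ferrocyanide. Include cut pieces of the stable line and a wild type. Vacuum infiltrate for ten minutes, leave overnight at 37°C, and clear in 70% ethanol.

If the control stays white again, borrow some working X-Gluc, check the pH and try a young leaf from another stable plant. If only the discs stay white, set up a new batch with fresh Agro and 100 to 200 µM acetosyringone, keeping these as a backup. Blue spots on the discs mean you can carry on, provided your GUS has an intron, since Agro itself can stain otherwise.

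Freeze spare X-Gluc stock in dark, dated aliquots at -20°C.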